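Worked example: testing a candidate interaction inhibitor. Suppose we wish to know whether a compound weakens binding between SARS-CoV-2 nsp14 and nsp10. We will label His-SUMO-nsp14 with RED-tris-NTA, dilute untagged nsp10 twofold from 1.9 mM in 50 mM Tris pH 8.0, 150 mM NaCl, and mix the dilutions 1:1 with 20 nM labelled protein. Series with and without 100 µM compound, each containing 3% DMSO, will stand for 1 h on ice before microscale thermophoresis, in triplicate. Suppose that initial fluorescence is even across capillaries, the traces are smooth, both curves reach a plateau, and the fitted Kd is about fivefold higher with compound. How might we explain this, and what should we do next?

I first want to know whether anything besides the compound differs between the curves. DMSO can alter both protein behaviour and thermophoresis, but it is at 3% in both series. It might move both Kd values somewhat, yet a fivefold difference would need a substantial solvent mismatch, so I set that aside.

Next I wonder about the readout. The top nsp10 concentration is 950 µM, roughly 14 mg/mL, where viscosity or weak self-association could affect the signal. Those effects would be shared by both series and would tend to give continuing drift rather than plateaus. The dye is held noncovalently, so the compound could also displace some of it, but that would mainly reduce the amplitude without moving the midpoint. Even fluorescence and smooth traces also argue against appreciable adsorption or aggregation.

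That leaves a real loss of affinity, about 1 kcal/mol. For simple competition, the Kd rises by a factor of 1 + [I]/Ki, so a fivefold shift at 100 µM implies a Ki of roughly 25 µM, provided most compound remains free. Allosteric weakening could look the same. Since both proteins depend on structural zinc, I also keep chelation or cysteine reactivity in mind as a less useful mechanism, although nothing here points to it.

My reading is that the compound weakens nsp14–nsp10 binding, with its site and mechanism still open. Next I would repeat the titration at several compound concentrations with DMSO held constant. Competition predicts a linear rise in apparent Kd, whereas allosteric weakening should level off. I would then measure binding to each protein alone, check reversibility, and confirm the effect by calorimetry or surface plasmon resonance, before testing whether it reduces nsp10-stimulated exonuclease activity.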